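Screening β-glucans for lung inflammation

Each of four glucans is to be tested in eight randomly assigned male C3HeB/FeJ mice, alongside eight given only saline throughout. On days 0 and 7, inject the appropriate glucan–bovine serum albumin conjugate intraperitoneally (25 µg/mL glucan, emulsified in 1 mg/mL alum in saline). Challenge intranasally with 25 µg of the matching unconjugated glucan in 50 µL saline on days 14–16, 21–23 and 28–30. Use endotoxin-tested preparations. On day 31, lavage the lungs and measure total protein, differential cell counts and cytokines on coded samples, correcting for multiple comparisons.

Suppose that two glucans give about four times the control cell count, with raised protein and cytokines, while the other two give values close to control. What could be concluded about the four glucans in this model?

Let's trace what each mouse receives. The glucan groups get alum, albumin and a glucan, while the controls get only saline, so we should ask whether the extras could produce the result. Alum causes peritoneal inflammation and primes immunity, and albumin is a foreign antigen. However, the last injection is 24 days before lavage, at a distant site, and the nasal challenge contains no albumin to recall that response. To explain our result, these two would have to quadruple lavage cells on their own. The two quiet groups received both and stayed near control, which makes that very unlikely. Alum may help prime a response to a glucan, but that is its job in this model.

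Next we can ask what else is in the glucan vial. These mice respond normally to endotoxin, so uneven contamination could mimic a difference between glucans. The preparations are tested, though, and the familiar interference, glucan activating factor G in the Limulus assay, makes endotoxin read too high. With acceptably low readings, contamination is a poor explanation.

Then there is the saline itself. Some glucans dissolve in it, while others form gels or particles, and this affects lung retention and Dectin-1 signalling. Equal masses can therefore behave very differently. That could contribute substantially to the split, but it is a property of the materials we are screening. It matters only if we try to attribute the difference to linkage or branching alone.

We can conclude that two of the glucan preparations cause lung inflammation, with raised protein suggesting barrier leakage, under this sensitisation and challenge schedule. The other two cause little or none at this dose and time point, although they could be active under other conditions. If we later want to know whether the response requires sensitisation or is innate, we would add challenge-only groups, but the screening conclusion stands without them.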